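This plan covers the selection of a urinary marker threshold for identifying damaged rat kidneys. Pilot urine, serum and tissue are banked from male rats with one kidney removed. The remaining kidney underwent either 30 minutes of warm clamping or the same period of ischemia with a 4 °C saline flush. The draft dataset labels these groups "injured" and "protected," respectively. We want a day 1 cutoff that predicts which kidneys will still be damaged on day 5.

Kidneys flushed with cold saline can sustain worse and longer-lasting injury than kidneys left warm and full of blood for 30 minutes. The draft labels may therefore be backward, and a cutoff trained on them could classify damage as health.

1. We will discard those labels and define outcome by blinded day 5 necrosis scores and creatinine, using criteria fixed in advance.

2. The main experiment will include shams, unflushed clamps, and vessel incision and repair without flushing. Saline and histidine-tryptophan-ketoglutarate (HTK) preservation solution will each be tested at 4 and 15 °C, with ischemia time matched. Saline is expected to be similarly harmful at both temperatures. HTK at 4 °C will be the low-injury flush, without assuming that it beats no flush.

3. The pilot will supply the day 1 creatinine difference between saline and clamping, d, and its standard deviation, s. About 16(s/d)² + 1 rats per group, plus losses, gives 80% power at two-sided α = 0.05. Cutoff validation will be sized separately.

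4. Creatinine and urea will be measured at baseline and on days 1, 3 and 5. Necrosis will be scored on those postoperative days, using additional animals for early tissue. Separation should be clearest on days 3–5.

5. Any ezrin measurements will be normalized to protein disulfide isomerase, because cold may disturb actin and tubulin, and referenced to the removed kidney. Ezrin loss will not be treated as causal.

6. We will confirm that shams remain normal and clamp-only rats are recovering by day 3. Saline and HTK will be compared under identical surgery before poor function is attributed to technique.

7. We will then choose the cutoff against measured outcomes and evaluate it in independent animals.

The expected ranking rests on small groups of male F344 rats without transplantation, and results elsewhere are mixed. We will check it in our own animals and will not extend it to females, humans or longer ischemia.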